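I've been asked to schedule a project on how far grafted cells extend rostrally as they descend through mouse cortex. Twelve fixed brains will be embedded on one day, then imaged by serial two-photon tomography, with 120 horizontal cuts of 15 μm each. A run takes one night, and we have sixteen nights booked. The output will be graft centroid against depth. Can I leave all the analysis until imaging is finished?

Microscope time would be the obvious worry, but four spare nights should cover it.

What bothers me is that the result is a trend across a sequence, and acquiring the sequence destroys the block. Any slight, persistent error per step will also appear as a trend. Whatever I need to tell the two apart has to be in place beforehand.

My steps are cuts, and the planes can travel a few hundred microns over a run while each sits within 20 μm of the last. The travel can be mainly along one axis, probably because the blade never changes direction. I don't know our machine's figure, but 2 μm per cut would give 240 μm. Pointing rostrally, that would pass for graft extension, and pointing caudally it could hide some. Registering on tissue afterwards wouldn't distinguish either from a real slant.

So the centroids can wait, but the drift correction has to start at embedding. I'll get fluorescent agarose beads about 90 μm across before that day, and mix in enough for a few hundred per plane. Each sphere should show the same centre over about six sections. The morning after the first run, I'll match centres between planes, fit all offsets at once, and plot them against depth to compare with the blade direction. I'll reserve some beads as a test, since they should have no consistent lean after correction. Every brain then gets its own offsets subtracted before anyone plots a graft.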